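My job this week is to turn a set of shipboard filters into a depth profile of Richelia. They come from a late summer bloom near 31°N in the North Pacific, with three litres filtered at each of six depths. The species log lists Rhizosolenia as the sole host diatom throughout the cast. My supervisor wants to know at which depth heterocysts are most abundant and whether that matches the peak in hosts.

Can I trust the membrane to show the symbionts? The case to worry about in these waters is Hemiaulus hauckii. Its Richelia can glow the same red as the host's chloroplasts and be lost on a filter, so apparently empty cells have to be examined alive and lightly crushed on glass. Orange symbionts in a neighbouring species would not settle that question.

But this cast contains only Rhizosolenia as a host, and Richelia in Rhizosolenia shows orange on filters. I have no reason to add a tow or crush anything for this profile.

I will count directly under epifluorescence, noting each host, whether it holds yellow-orange trichomes, and how many heterocysts they bear. Focusing through each cell will help me separate overlapping trichomes. Dividing the totals for each whole filter by three gives hosts and heterocysts per litre. Then I can plot both against depth with their counting uncertainty and compare the peaks. If adjacent depths are too close to distinguish, I will report the maximum as a depth range.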